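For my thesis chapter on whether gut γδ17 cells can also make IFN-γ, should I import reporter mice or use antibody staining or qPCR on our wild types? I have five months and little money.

Use antibody staining on your wild types, and prime the cells with IL-23. Gut γδ17 cells make almost no IFN-γ with PMA/ionomycin alone, so you could wrongly conclude that they can't. Staining shows IL-17A and IFN-γ in the same cell, costs a few antibodies and can give you data within weeks. Importing, quarantining and crossing reporters could eat all five months, and bulk qPCR can't distinguish double producers from a mixture of two cell types.

1. Spend the first month getting a reliable lamina propria prep. Strip the epithelium thoroughly, since intraepithelial γδ cells will dilute your population, and keep colon and small intestine separate. Start with small intestine, as priming is less certain in colon.
2. Prime one to two million cells with IL-23 (40 ng/mL) for three hours, then add PMA (50 ng/mL), ionomycin (750 ng/mL) and monensin (GolgiStop, 1 µL/mL) for 3.5 hours. Include monensin-only and unprimed PMA/ionomycin wells, plus skin-draining lymph node cells as a staining control for each cytokine.
3. Stain for viability, CD45, CD3, TCRγδ, TCRβ, CD44 and CD27, then RORγt, IL-17A and IFN-γ in a transcription factor buffer. Put the cytokines on bright fluorochromes with little overlap, use FMO controls and exclude doublets strictly, because two stuck cells can mimic a double producer.
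4. Aim for at least 500 to 1,000 IL-17A+ γδ events per sample, pooling mice if needed. Collect five or six biological replicates across at least two experiments, and report double and IFN-γ-only producers as fractions of RORγt+ γδ cells, naming the stimulus.
5. If IFN-γ is absent, check IL-23 activity and T-bet expression. Don't simply swap in IL-12, which tends to reveal fewer double producers. As a fallback, culture cells with IL-1β and IL-23, with or without IL-12 (10 to 20 ng/mL each), for one to three days, then restimulate. Starting from sorted CD27− CD44-high cells makes the result more convincing.

Try to finish collecting by month four, leaving the last month for writing. If money remains, qPCR for Tbx21 and Ifng on sorted cells is useful supporting evidence.

Staining will miss cells that have switched off both IL-17 and RORγt entirely, so frame the chapter around inducible co-production. Showing past conversion in vivo takes an IL-17A fate mapper, which is worth pursuing only if a nearby lab can spare already crossed adults.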